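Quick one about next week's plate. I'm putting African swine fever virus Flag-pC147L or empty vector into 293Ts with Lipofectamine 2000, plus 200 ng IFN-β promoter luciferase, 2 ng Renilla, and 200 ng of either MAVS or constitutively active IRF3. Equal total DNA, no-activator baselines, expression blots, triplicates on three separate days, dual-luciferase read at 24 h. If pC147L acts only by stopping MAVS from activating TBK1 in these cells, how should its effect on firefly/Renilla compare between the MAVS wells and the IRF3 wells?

It comes down to where each activator enters the pathway. Overexpressed MAVS has to activate TBK1, which phosphorylates endogenous IRF3, to drive the IFN-β promoter well. Constitutively active IRF3, assuming it's the usual phosphomimetic 5D version, already mimics that phosphorylation and enters below your proposed block.

The one thing I wondered about is feedback. Active IRF3 induces interferon and RIG-I, so some of the signal in those wells could in principle loop back through endogenous MAVS and become sensitive to pC147L. For that to spoil the comparison, the loop would have to supply a large share of the reporter output. You aren't adding virus or an RNA ligand to drive RIG-I, and 200 ng of active IRF3 plasmid should drive the promoter strongly on its own. Any contribution from that loop by 24 hours should be small, so I wouldn't change the plate for it.

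Equal total DNA and Renilla take care of ordinary transfection differences, and your blots will show whether MAVS and IRF3 levels hold up with pC147L present. Work out induction over the matching no-activator baseline, then express the pC147L value as a percentage of empty vector separately for each activator, because the two may give quite different absolute signals. Use the three daily means as your replicates.

You should see pC147L clearly lower firefly/Renilla in the MAVS wells and leave it essentially unchanged in the IRF3 wells. The MAVS signal needn't fall all the way to baseline, since the depth of inhibition depends on how much pC147L you have relative to MAVS, but the IRF3 wells should stay at roughly 100% of their empty-vector control.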